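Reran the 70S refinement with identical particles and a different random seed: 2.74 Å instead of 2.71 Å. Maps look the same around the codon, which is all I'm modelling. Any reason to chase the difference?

No, a difference of 0.03 Å is ordinary run-to-run variation. A new seed can change the half-set split and nudge the alignments, which shifts where the FSC crosses 0.143. For a typical ribosome box of 400 to 500 Å, your two values are only about two Fourier shells apart. Getting the same codon density twice is the more useful result.

Keep the run you've already been building into, and carry on:

- Report that run's resolution, and use its half-maps and mask for sharpening, validation and deposition. Don't pair half-maps from different runs, because shared particles would inflate the FSC.
- Quote the local resolution at the codon alongside the global figure, since that is what supports your model.
- Keep the second map as a free check on borderline features, such as a water, a magnesium ion or a syn versus anti base. View both with the same sharpening and a comparable contour, and be cautious about anything that appears in only one.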